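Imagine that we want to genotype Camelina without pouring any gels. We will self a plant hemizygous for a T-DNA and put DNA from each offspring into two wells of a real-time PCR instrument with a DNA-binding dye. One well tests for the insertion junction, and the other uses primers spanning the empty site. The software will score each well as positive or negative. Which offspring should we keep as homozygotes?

These signals arise whenever double-stranded product accumulates, whichever locus it comes from. In a hemizygote, the spanning primers copy the intact allele. In a homozygote, both alleles are too long, and the primers can copy a same-sized related locus instead, likely a homeolog. Both wells light up, and we wrongly say hemizygous. We know this error from band-based genotyping at one Camelina site, and detecting the product with a dye does nothing to prevent it.

So examine at least twelve carriers. About a third should be negative in the spanning well. If hardly any are, sequence both products from each double-positive plant, along with a wild-type spanning product. I stress each plant, because a hemizygous sibling's perfect read tells you nothing about its neighbor.

Compare the spanning read with the junction's genomic sequence where related copies differ. If it consistently mismatches, redesign with a wider interval and more 3' mismatches to the homeologs. Keep the carriers that turn negative while wild type and on-target siblings stay positive. If every carrier matches, suspect an abnormal insertion and switch to another.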